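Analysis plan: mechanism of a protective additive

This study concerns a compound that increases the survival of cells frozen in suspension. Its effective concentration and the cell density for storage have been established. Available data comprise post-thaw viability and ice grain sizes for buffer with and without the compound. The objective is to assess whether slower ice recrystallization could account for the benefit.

The primary comparison will be additive plus cells against cells in buffer. Cells can change an additive's behavior, so the existing grain measurements describe only intrinsic activity and could miss inhibition in the stored mixture.

Both cell-free groups will be repeated alongside this pair. Cells will be washed and matched in density, at the storage value and a series around it. The additive will be used at its protective concentration.

Each group will have at least three independent splat replicates, annealed at −8 °C for 20 minutes. The outcome, G, is the mean size of the ten largest crystals per field. At each density, a two-way analysis of variance on log G will test the additive-by-cell interaction.

We will conclude that inhibition is cell-dependent if G(additive + cells)/G(cells) falls clearly below both one and G(additive)/G(buffer), subject to confirmation by sucrose sandwich assay. Evidence for such effects is narrow, so none is assumed. A positive finding will be described as a possible contributor to survival. Inactivity in both pairs at storage density will weigh strongly against the mechanism.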